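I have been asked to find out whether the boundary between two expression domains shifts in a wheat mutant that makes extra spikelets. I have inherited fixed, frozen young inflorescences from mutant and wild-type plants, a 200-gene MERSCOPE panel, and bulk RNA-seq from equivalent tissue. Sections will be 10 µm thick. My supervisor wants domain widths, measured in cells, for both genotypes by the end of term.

To measure widths I need well-decoded sections from both genotypes, so my first decision is what counts as a loadable slide. The standard answer is a transparent one, but that was written for animal tissue. Protease and detergent probably leave wheat walls standing, and a section I can still see may be perfectly good. If I wait for it to vanish, I may have nothing to measure. What competes with the spots is fluorescent background, so I will track that.

I should mount extras, because even replicates vary in RNA quality, sticking and capture. Before adding probes, I will photograph each section at 10× in the DAPI channel and write down the light settings. Then I will photobleach in 70% ethanol for 3–8 hours and photograph it the same way, going toward eight if it stays bright.

Once the sections are hybridized and in gel, they get one day at 47 °C in clearing buffer with proteinase K. Then they move to plain clearing buffer at 37 °C for one to four days, until the machine is free. I must resist redigesting just because I can see an outline.

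My third look at autofluorescence comes on the run day, ahead of staining. If it is still high, I bleach another 3 hours. Then I stain with DAPI and PolyT and make sure the stain took. Finished digestion, lower background and crisp nuclei mean I load.

Before drawing boundaries, I want familiar markers in the right places. I would hope for around a hundred transcripts per filtered cell, a few blanks per thousand detections, and a Spearman correlation with bulk of roughly 0.6–0.7, allowing for my panel. Poor detection could make a domain look falsely narrow.

This schedule rests on limited experience and has no brightness threshold. I will keep my photographs and learn what is acceptable from my earliest runs.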